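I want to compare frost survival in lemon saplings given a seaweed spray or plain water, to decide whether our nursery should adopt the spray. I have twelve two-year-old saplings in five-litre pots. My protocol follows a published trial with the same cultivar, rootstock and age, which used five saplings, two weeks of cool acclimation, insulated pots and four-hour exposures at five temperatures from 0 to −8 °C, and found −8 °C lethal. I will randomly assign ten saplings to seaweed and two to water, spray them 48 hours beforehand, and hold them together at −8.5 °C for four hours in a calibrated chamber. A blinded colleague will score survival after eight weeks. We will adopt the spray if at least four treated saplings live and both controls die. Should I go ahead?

Uneven chamber temperature and biased scoring could distort survival, but calibration, random assignment and blinding deal with these reasonably well. Root freezing is also a minor concern if the pots are insulated as in the original protocol, since five litres of moist compost cools slowly over four hours.

The larger question is whether untreated saplings will reliably die. Five saplings across five temperatures implies about one plant at each, so the lethal temperature apparently rests on one death. If survival at −8 °C were really 40%, that death would still occur 60% of the time. An extra half degree offers little assurance, because hardiness can shift by a degree or more with acclimation, plant condition and the onset of ice formation.

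Two controls cannot settle the matter. With a useless spray and 10% background survival, the adoption rule would be met only about 1% of the time. At 40% survival, however, both controls die 36% of the time, and at least four of ten treated plants live 62% of the time, giving false adoption in about 22% of trials. Nothing available distinguishes those backgrounds. Put another way, if exactly four of the twelve survive regardless of treatment, chance places them all in the seaweed group 42% of the time.

Equal groups make the same observation far more informative. With six plants in each, four survivors would all fall in the seaweed group by chance only about 3% of the time. So small a trial could still miss a modest benefit, but a positive result would no longer depend on an assumed lethal temperature.

The ten-to-two allocation is clearly too weak to support the decision. Randomize six saplings to each treatment, freeze them together as planned, and adopt the spray only if treated survivors outnumber control survivors by at least four. Any smaller difference leaves its value unproven.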